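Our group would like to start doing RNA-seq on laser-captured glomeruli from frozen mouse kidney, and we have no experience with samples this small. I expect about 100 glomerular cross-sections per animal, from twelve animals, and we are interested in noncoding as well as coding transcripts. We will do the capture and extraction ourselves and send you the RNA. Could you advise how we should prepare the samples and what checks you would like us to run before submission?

Please start with a pilot on two spare samples. Expect a few nanograms at most, partly degraded, which suits a stranded, random-primed, low-input library with ribosomal depletion. This covers coding and long noncoding RNA. MicroRNAs need a separate library and an extraction that retains them, so tell us beforehand if you want those.

- Cut 8 to 10 µm sections onto RNase-free membrane slides and store them at −80°C.
- Fix in cold 70% ethanol, stain briefly with alcoholic cresyl violet, dehydrate and dry thoroughly.
- Capture within about 30 minutes per slide, then lyse promptly and freeze. Collect similar areas per animal and mix experimental groups across days.
- Extract with RNeasy Plus Micro, which has a DNA-binding column, or with PicoPure or RNeasy Micro plus DNase, because genomic DNA reads can mimic noncoding transcripts. Avoid carrier RNA, and elute in about 12 µl into low-binding tubes.

Check a tissue scrape from each block first, aiming for a RIN of 7 or higher. Run 1 µl of each captured sample on a Bioanalyzer Pico chip, as NanoDrop is unreliable here. We would like at least 1 ng, with over half the RNA longer than 200 nucleotides. On the pilot, check Nphs2 enrichment and Lrp2 depletion against whole cortex by qPCR, including no-RT controls.

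Either removal method can leave DNA, so also test the pilot RNA without RT, using primers within one exon and a more sensitive assay for a multicopy repeat such as B1. A weak repeat signal alone means only traces. If the gene amplifies too, add a heat-labile DNase step and retest.

If yields are low, capture more sections. Send the RNA on dry ice with the traces and batch details.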